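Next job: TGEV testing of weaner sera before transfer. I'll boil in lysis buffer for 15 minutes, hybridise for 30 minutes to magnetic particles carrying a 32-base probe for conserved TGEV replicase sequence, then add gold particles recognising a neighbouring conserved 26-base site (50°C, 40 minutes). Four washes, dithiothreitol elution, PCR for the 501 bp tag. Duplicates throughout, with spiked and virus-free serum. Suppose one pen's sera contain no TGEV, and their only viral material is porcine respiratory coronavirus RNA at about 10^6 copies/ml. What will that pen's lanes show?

The result depends on whether the two probe sites distinguish the viruses. Porcine respiratory coronavirus (PRCV) is a deletion variant of TGEV. Its main differences are a loss of roughly 600–700 bases near the 5′ end of the spike gene and changes in ORF3. The replicase is nearly identical, so sites chosen for conservation in TGEV will almost certainly be present in PRCV too.

An occasional mismatch is unlikely to stop a 32-base or 26-base probe binding under these conditions. PRCV RNA will therefore bridge the magnetic and gold particles just as TGEV RNA would, and the washes will leave that complex intact. About 10^6 copies/ml is ample for an assay with this much amplification.

The PCR adds no discrimination, because it amplifies the tag released from the gold, which is the same size whichever virus held it there. The controls won't reveal the problem either: spiked serum will be positive, virus-free serum will be negative, and the duplicates will agree.

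Before making transfer decisions, I need to retest positives with an RT-PCR that distinguishes the spike deletion, or move one probe into the spike region that PRCV lacks. A PRCV-only control should go in alongside.

As the assay stands, that pen's lanes will show the 501 bp band in both duplicates, a false positive for TGEV that looks just like a true one.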